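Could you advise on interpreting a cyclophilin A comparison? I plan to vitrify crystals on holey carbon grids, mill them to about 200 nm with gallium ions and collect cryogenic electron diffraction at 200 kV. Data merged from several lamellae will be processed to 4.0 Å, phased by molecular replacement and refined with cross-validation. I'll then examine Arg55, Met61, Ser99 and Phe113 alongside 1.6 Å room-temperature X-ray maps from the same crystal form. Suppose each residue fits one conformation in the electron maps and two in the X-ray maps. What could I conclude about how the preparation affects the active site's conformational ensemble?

The obvious reading is that vitrification or milling has collapsed the active site into one state. That is physically plausible, since cooling can depopulate minor conformers, and these four residues form a coupled network.

However, you would be comparing maps with very different abilities to show a second state. Alternative side-chain positions often lie only 1 to 3 Å apart, and the minor one may have a third of the occupancy or less. At 1.6 Å they can be resolved. At 4.0 Å even a single rotamer can be hard to assign, and two will generally blur into one envelope, with even a displaced Phe113 ring hard to distinguish from noise. You also have roughly one sixteenth as many reflections, so cross-validation is unlikely to favour extra conformers and model bias is stronger. You would expect single conformations even if the ensemble were untouched.

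You can see this by truncating the X-ray data to 4.0 Å, matching completeness and noise as far as possible, and refining afresh from a single-conformer model. The alternatives will very probably disappear. Testing the preparation properly needs electron data at roughly 2 Å or better, plus high-resolution cryogenic X-ray data to separate cooling from milling and electron damage.

As planned, the comparison can support preservation of the overall fold, but it cannot tell you whether the ensemble has changed. The resolution gap alone is enough to explain one conformation against two.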